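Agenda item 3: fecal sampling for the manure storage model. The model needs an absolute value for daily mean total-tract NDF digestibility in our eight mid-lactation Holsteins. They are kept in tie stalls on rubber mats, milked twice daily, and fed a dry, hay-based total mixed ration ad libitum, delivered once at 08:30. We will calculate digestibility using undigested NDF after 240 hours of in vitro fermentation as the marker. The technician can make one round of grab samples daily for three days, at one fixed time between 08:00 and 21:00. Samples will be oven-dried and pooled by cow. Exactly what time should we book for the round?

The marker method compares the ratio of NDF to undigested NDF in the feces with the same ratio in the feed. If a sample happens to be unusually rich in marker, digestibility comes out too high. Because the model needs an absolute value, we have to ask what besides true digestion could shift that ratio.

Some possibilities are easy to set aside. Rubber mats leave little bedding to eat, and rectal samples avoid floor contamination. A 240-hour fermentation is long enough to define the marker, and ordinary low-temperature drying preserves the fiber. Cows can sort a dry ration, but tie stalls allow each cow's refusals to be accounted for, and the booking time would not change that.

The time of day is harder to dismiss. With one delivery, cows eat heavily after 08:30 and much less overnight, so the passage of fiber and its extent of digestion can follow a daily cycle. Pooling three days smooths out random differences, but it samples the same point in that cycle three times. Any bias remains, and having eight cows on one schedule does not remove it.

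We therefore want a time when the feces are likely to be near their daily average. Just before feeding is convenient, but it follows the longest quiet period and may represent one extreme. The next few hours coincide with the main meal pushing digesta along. None of this establishes that an hour far from feeding is an average hour. If feeding marks one extreme of a daily cycle, might half a day later mark the other? A simple rise and fall would cross its mean somewhere between them, although nothing guarantees that the curve is so regular.

Its actual shape, and which extreme is the high one, can only be learned by sampling. What tends to happen on a dry ration fed each morning is that calculated digestibility is too low during the first four hours, close to the daily mean at six to eight, and too high at ten to twelve. Support for those timings is limited. A one-off comparison with 24-hour composites from several of our cows would expose a poor choice, because the differences would consistently share one sign.

Book the round for 16:30, eight hours after the 08:30 delivery, on each of the three days. It is our best prospect of matching the daily mean, although a single daily sample still risks a modest systematic error.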